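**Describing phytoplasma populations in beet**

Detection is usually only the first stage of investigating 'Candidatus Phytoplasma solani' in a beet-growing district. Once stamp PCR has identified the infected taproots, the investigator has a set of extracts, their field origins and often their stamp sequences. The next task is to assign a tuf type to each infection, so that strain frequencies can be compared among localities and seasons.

Plan on two primer systems, because the conventional one alone may type little more than half of the infected roots.

1. Perform nested PCR with Tuf1f/Tuf1r and fTufAy/rTufAy. The expected product is approximately 940 bp.
2. **For every absent or very faint product, amplify the stored extract with fusAF1/tufBR1, then reamplify with fusAF2/tufBR1.** This step takes priority over repeats and can make coverage nearly complete.
3. Set up independent HpaII (37°C) and TaiI (65°C) digests. HpaII tells tuf-a from tuf-b, while TaiI exposes tuf-d, which can predominate in beet and otherwise inflates the tuf-b total.
4. Compare patterns on 8% polyacrylamide only with references from the same primer system, as amplicon lengths differ.
5. Sequence each multilocus genotype and a random selection from each locality. Sequencing also separates tuf-b1 from tuf-b2.

Preserve the stamp data of roots that never amplify, since omitting them can understate diversity. Support for this scheme is geographically narrow, and its advantage over diluting or cleaning extracts is untested. Recording each system's success shows how well it performs locally.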